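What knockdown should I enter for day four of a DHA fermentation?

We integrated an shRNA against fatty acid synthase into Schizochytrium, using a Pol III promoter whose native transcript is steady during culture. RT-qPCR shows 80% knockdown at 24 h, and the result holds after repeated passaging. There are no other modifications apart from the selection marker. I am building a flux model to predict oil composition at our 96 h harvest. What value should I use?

Most people would enter 80% for the whole run, but that will probably overstate late repression. Start with about 60–67% at harvest. In Schizochytrium, shRNA knockdown fades within a culture even when the promoter's native transcript stays flat. Passaging cannot reveal this, because it compares cultures of the same age.

1. Check for a native or introduced RNA-dependent RNA polymerase (RdRP), which amplifies silencing. This host lacks its own, which may explain the decline. Since you added none, plan for fading.

2. If possible, measure target mRNA at 24, 60 and 96 h in three independent transformants and the parent. Calculate K(t) = 1 − R_shRNA(t)/R_parent(t), where R is normalised transcript abundance.

3. Until then, lower your central estimate. An added RdRP recovers roughly 20% at 96 h, which serves as a provisional measure of the loss. Read as percentage points, this gives K(96) ≈ K(24) − 0.20, or 60%. Read as a relative gain, it gives K(96) ≈ K(24)/1.2, or 67%. The second form also avoids negative values for weak constructs.

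4. Label the value as an estimate, and let synthase capacity recover over time in your model. Try losses of 5–35 points, a subjective range that gives you 45–75% knockdown. If your conclusions change across it, get a late measurement.

5. If you need lasting repression, compare the same construct with and without fission yeast RdRP throughout the run. To adjust depth, combine several promoter strengths with several target positions, and rank them during production. Promoter strength usually offers the wider range.

The direction is more certain than the amount. The evidence is narrow, the discount is inferred from the RdRP rescue, and that rescue does not prove the cause. Some constructs lose little. Do not reuse these numbers for other species, RdRP-containing strains or CRISPR interference without a time course.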